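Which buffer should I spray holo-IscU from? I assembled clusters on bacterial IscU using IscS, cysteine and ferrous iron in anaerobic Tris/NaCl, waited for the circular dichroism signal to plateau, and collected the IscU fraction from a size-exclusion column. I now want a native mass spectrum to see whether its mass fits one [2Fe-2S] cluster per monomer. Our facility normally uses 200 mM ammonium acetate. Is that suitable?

A spray buffer has to support catalysis whenever the reaction being measured takes place in it. That matters when people watch IscS build clusters on IscU during infusion. Acetate inhibits that reaction, so they need 200 mM ammonium formate at pH 8.0, plus an optical comparison with Tris/NaCl to measure formate's own partial inhibition.

Your assembly finished in Tris/NaCl, and you have already isolated the product. Nothing in your measurement depends on enzyme turnover, so go ahead with the facility's ammonium acetate.

1. Deoxygenate the buffer and adjust it to about the pH of your sample. Work anaerobically, ideally below 2 ppm oxygen, because the cluster on IscU is labile.
2. Exchange the protein shortly before measurement using a desalting column. Repeat the exchange if needed, since leftover Tris and sodium broaden peaks and suppress signal.
3. Record an absorbance or circular dichroism spectrum to confirm that the cluster survived handling.
4. Dilute to about 10 µM IscU and transfer it in a gastight syringe. Concentrations above roughly 15 µM can block the nebulizer, depending on the source.
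5. Acquire with gentle source settings, and run apo-IscU under the same conditions as a reference.
6. Deconvolute both spectra and subtract the apo mass from the product mass. One [2Fe-2S] cluster adds roughly 174–176 Da. Steps of +32 Da suggest sulfur adducts, which do not establish that a cluster is present.
7. If the assignment is ambiguous, prepare labeled material by your existing procedure. The peak should move by about 2 Da with iron-57 or 4 Da with sulfur-34 cysteine.

Some apo protein may appear through incomplete loading or cluster loss, but that does not prevent you from assigning the mass of the holo form.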